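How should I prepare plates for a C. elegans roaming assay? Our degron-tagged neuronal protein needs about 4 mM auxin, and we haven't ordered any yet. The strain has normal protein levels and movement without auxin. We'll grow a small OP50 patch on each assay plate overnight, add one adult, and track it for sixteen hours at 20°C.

Most people would ask about leaky degradation, but your normal untreated protein levels settle that. I'd look instead at the food having to grow on the drug. When an experiment strains a normally adequate diet, the shortage gets mistaken for biology. Fly cells overproducing Hedgehog, for example, seem poor at releasing it when they really lack the cholesterol to process it. Your scarce resource would be bacteria, and extra roaming on a thin patch could look like a neuronal defect.

At 4 mM, IAA reduces lawn growth, and you shouldn't expect ethanol-dissolved NAA to fix it. Both do worse than water-dissolved K-NAA, the potassium salt, though evidence is thin and the cause unknown. Treat form and solvent as variables. Add 16 mL of 250 mM aqueous K-NAA per liter of agar at about 50°C, pour IAA plates too, and compare patches. Pilot roaming on both, with matched solvent and untagged controls, especially before believing a weak result. They can give different phenotypes, and neither is dependably better.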